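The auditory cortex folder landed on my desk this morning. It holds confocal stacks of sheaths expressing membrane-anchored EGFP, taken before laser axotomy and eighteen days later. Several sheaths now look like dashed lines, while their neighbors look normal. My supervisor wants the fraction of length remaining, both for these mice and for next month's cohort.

I must book two-photon imaging at 920 nm for the whole next series and set sensitivity on degenerating sheaths. Those dashes may be joined by membrane too dim for confocal, however good the neighbors look, so summing them probably overstates loss. I'll divide current length by baseline length, keeping faint connections and dropping only retracted ends and blank gaps exceeding about 1.5 µm. The existing stacks give likely lower bounds. This bias remains unmeasured, so I'll estimate it by imaging dashed and normal sheaths both ways during one visit.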